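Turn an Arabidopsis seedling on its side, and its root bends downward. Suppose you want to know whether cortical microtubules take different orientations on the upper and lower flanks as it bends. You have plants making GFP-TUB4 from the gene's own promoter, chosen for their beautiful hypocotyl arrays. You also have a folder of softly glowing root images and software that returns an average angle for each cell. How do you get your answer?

You begin by changing the reporter. Wild-type GFP-TUB4 enters shoot microtubules but remains cytosolic in roots, so those angles would mostly reflect cell edges and noise. Keep the native promoter and mutate tubulin's threonine 166 to alanine, which lets the fusion label root arrays strongly. Select lines by their root filaments, and verify those by antibody staining. Growth is described as normal, but only qualitatively, so compare elongation, skewing and twisting with untransformed roots. Then image both flanks again and compare angles, checking any reorientation rates with another marker.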